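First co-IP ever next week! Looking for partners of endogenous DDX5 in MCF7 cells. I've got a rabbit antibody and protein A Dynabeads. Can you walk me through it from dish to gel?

Use a gentle lysis that releases nuclear proteins, and run matched rabbit IgG alongside. Check that your antibody is validated for IP, and grow one 15 cm dish to 80% confluence per IP. Keep everything cold until elution.

- Rinse twice with PBS and scrape into 0.7 ml of 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 2 mM MgCl2, with EDTA-free protease and phosphatase inhibitors.
- Leave on ice for 30 minutes, sonicate with three gentle five-second pulses, and spin at 16,000 g for 10 minutes.
- Measure protein in the supernatant and save 5% as input.
- Rotate 1 to 2 mg with 2 to 5 µg of antibody or IgG for three hours, or overnight if yield is poor.
- Add 30 µl of washed Dynabeads for one hour, then save the unbound fraction.
- Wash four times with 1 ml of lysis buffer, moving to a fresh tube for the last wash. Don't let the beads dry.
- Elute in 30 µl of reducing sample buffer at 95°C for five minutes.
- Run input, unbound and both eluates on a 4 to 12% gel.

First blot a tenth of the eluate for DDX5. You want a strong band near 68 kDa, absent from IgG and depleted from the unbound fraction. DDX17 is a good positive control partner, provided your antibody doesn't recognize it directly. Heavy chain runs near 50 kDa, so use a mouse primary or a conformation-specific secondary.

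DDX5 brings down many proteins through RNA, so compare IPs with and without 100 µg/ml RNase A. If it stays in the pellet, add Benzonase or extract at 300 mM NaCl and dilute back to 150 mM.

If DDX5 comes down with few partners, try 1 mM EDTA instead of MgCl2 throughout, which may hold them by stopping ATP hydrolysis (it also inhibits Benzonase). Run magnesium plus ATP or AMP-PNP alongside, since some helicase partners need nucleotide and others are displaced by it.

For discovering partners by mass spectrometry, prepare at least three biological replicates with IgG controls. Ask the facility whether they prefer a short gel run or beads rinsed free of detergent.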